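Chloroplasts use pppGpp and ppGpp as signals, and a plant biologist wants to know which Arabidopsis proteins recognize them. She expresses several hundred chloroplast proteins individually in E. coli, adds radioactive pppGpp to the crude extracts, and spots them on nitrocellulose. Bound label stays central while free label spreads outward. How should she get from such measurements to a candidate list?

Each spot includes probe held by GTP-binding proteins, whether host or overexpressed. These can increase both the mean and the denominator in Z = (fraction bound − plate mean)/plate standard deviation, hiding selective binders.

At shared sites, competition gives apparent Kd = Kd × (1 + [GTP]/Kd(GTP)). This weakens binding wherever GTP binds well, including at genuine dual-binding targets, but barely affects selective sites.

She should therefore assay every extract with and without 100 µM unlabeled GTP, score the passes separately, and accept Z above 2.5 in either. The benefit is sparsely documented, so purified proteins must confirm it.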